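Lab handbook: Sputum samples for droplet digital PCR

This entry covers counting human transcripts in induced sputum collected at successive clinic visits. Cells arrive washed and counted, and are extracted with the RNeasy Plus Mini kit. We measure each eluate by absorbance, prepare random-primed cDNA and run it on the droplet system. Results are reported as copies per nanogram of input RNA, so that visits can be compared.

1. Vortex about one million cells for 5 minutes in 350–600 µL of RLT Plus with mixed 0.5 and 1.0 mm ceramic beads. Bacteria probably survive buffer alone, and their DNA inflates the nanograms you divide by.
2. Spin at 12,000 × g for 1 minute to settle debris.
3. Run the supernatant through the gDNA eliminator, which catches only released DNA.
4. Purify without DNase, because repeated digestion degrades RNA.
5. Confirm clearance, since evidence is limited. Use universal bacterial PCR on RNA without reverse transcription, alongside a template-free control.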